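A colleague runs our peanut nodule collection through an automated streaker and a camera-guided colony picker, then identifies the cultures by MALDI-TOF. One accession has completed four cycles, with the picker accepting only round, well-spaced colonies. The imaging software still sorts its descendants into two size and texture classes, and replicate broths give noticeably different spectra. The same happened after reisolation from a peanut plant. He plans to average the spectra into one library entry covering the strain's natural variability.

He should hold the entry, because the average could describe two organisms. The camera verifies that a colony stands apart, but cannot tell how many cells founded it. Closely associated bacteria can be deposited together at every cycle, just as they can with a hand loop. A nodule can carry both as well, including a partner unable to nodulate. The culture needs to be physically dispersed before its variability can be interpreted.

1. Run BOX-PCR on three or more independent cultures. Substantially different patterns point toward a mixture, while a single inconsistent band means little.
2. Take one colony into buffer containing sodium deoxycholate and vortex at full speed for five minutes. This step matters most. Try a range of low concentrations beside a tube without detergent, and select one that leaves both classes alive, since losing one would falsely suggest purification.
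3. Spread serial dilutions and incubate for at least seven days before picking several colonies per class. Override any early picking schedule, because fast growers show in about two days and bradyrhizobia take five or more.
4. Regrow every line and require one colony class and a repeatable fingerprint.
5. Put each line on peanut by itself, with uninoculated controls. Nodules should return only the type applied. Retain non-nodulators as possible companions.
6. Sequence the 16S rRNA genes and collect fresh spectra. Compare fingerprints too, as two partners can share a species assignment. Test any unexpected nodulator for nodC and nifH.

Lines that remain uniform and are genetically distinct need separate entries, and earlier measurements must be repeated on each. If the classes match genetically and both return after thorough dispersal, dimorphism is reasonable. Meanwhile, he should flag the accession's purity as unresolved.

Experience with this treatment is limited. Clumping is only the likely explanation, and deoxycholate has not been shown to outperform vortexing alone. His detergent-free tube will help him judge that for this culture.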